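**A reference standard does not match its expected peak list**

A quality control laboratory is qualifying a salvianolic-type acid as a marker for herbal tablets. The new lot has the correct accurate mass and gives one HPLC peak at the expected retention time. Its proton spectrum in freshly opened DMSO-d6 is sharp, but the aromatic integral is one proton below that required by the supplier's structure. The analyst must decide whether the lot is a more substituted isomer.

**Explanation:** That integral cannot justify rejection. With this type of acid, DMSO-d6 reveals only the smallest number of C–H protons that could be present. Selective broadening can erase an aromatic or oxymethine peak, sometimes along with its carbon signal, without spoiling the remaining spectrum.

**Action:** First calculate the shortfall as formula hydrogens minus observed C–H minus exchangeable hydrogens. Then introduce a few microlitres of D2O into the tube already measured and record it again. Search for added signals as well as lost hydroxyls, and repeat the count using a sharp one-proton resonance as the reference. Broad additions count too.

If the assignment still has holes, obtain warm HSQC and HMBC spectra, beginning at about 55 °C, and use their cross-peaks to find the carbon shifts. Persistent broadening calls for methanol-d4 or acetone-d6.

**Decision:** Judge ring substitution from the most complete data, requiring a balanced formula and a partner for each coupling. The procedure has little documentation across different acids, so treat an authenticated lot identically if you have one.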